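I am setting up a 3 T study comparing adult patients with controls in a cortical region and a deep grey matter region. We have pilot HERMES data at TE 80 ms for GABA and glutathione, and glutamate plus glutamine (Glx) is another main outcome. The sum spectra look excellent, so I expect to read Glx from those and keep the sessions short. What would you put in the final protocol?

Spend a few more minutes on short-TE PRESS in each voxel, and make that your primary Glx measurement.

A handsome sum spectrum can still yield unstable Glx. Although nothing is subtracted, its between-person coefficient of variation (CV, SD/mean) generally exceeds that of the GABA difference spectrum in adults, and may be triple that of PRESS. Its values can also shift with linewidth. Neither HERMES estimate ranks people reliably like PRESS, even after rescaling or tissue correction.

The minutes pay for themselves. Detecting a d% difference with 80% power at the two-sided 5% level takes about 16 × (CV/d)² people per group, so tripling CV means nine times the recruitment.

Not every lab sees this pattern, so collect paired pilot scans. Within each region and scanner, compare CVs and linewidth correlations, and demand a consistency intraclass correlation above about 0.75 before dropping PRESS.

If PRESS cannot fit, declare Glx exploratory. Prespecify the difference estimate, inspect frequency drift, and report the sum separately as a sensitivity check. Either way, adjust for linewidth and scanner.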